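A change confined to one component fades when it is combined with components that stay put or move the other way. Attentive mice, for example, tend to switch sides after a wrong choice. Mix in inattentive stretches, when they keep choosing one side, and the tendency can disappear or reverse.

Similarly, a calcium dye in inner-ear cells dims when their mechanical sensing stops, except in an upper zone where it is probably trapped. A measurement spanning the whole cell reports too small a decline, so that zone is left out.

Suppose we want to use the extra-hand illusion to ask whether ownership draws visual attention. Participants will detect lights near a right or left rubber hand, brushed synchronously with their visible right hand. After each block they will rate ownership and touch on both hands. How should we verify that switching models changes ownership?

These ratings invite the same mixing. Ownership carries the change, like the attentive trials or the dimming cytoplasm. Doubled touch, limited evidence suggests, persists with a wrong-sided hand much as the bright zone does. Expect an average to shrink the difference without reversing it, making a successful manipulation look ineffective. No trials need sorting, because the questions already separate the components.

1. Specify ownership alone as the manipulation check, including an item that names neither side.
2. Recruit at least 25 participants, and more if the pilot or attention task requires it.
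3. Compare ownership between models with a paired t-test.
4. Report doubled touch separately, and retain participants who feel it strongly with the left model.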